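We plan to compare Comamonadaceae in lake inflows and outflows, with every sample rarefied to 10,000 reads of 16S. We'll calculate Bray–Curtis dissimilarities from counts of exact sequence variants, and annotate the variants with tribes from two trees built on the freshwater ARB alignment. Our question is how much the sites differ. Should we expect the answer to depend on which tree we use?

**Best answer:** Unequal sequencing depth is the usual worry, but your rarefaction deals with that.

More interesting is that both trees have one source, so they could agree on its mistakes. Among close genera, a curated alignment and its labels can mislead: Lhab-A2 appears to cover both *Limnohabitans* and relatives of *Polaromonas*. Anyone counting genera should realign the references with all the neighbours and test different lengths.

Some of your annotations may indeed be affected. To alter a result, though, they must enter the calculation, and yours uses only counts of exact variants. Renaming a variant or moving its branch changes no count. Expect identical dissimilarities with either tree, and run the comparison as planned.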